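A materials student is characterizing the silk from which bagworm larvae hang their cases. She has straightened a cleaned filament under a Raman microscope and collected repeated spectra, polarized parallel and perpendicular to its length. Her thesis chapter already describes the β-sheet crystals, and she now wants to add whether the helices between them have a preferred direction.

Define a band's polarization as P = (I∥ − I⊥)/(I∥ + I⊥). Overlapping intensities add, so if α-helices supply a fraction f of the denominator and 3₁-helices supply the rest, P = fP(α) + (1 − f)P(3₁).

Inserting approximate theoretical values for perfectly axial helices gives:

P(amide I) = 0.71f − 0.73(1 − f)

P(amide III) = −0.53f + 0.89(1 − f)

The first expression vanishes near f = 0.5. A fully aligned mixture can therefore produce the same unpolarized 1658 cm⁻¹ peak as random helices. The second vanishes elsewhere, near 0.63, so amide III can separate these cases.

She should fit both spectra together, with common peak positions, widths and shapes and no separate rescaling. She then calculates P from the heights at 1658, 1266, 1241 and 1416 cm⁻¹. Randomness requires all four to lie tightly around zero. If amide I vanishes while 1266 and 1416 remain polarized, the helices are oriented and probably mixed. The 1241 band cannot decide alone because it includes β-sheet scattering.

This algebra shows only that cancellation is possible. Solid-state ¹³C NMR can help check whether her silk contains both types.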